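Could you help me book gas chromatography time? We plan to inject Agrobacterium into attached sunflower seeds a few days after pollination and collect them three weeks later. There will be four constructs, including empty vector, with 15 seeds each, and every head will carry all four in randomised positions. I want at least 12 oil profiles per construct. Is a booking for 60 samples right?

Differences between heads would normally be my question, but your layout spreads them across the constructs.

Your count, however, assumes that four in five very young, punctured seeds will finish the experiment. Injury early in development can end development altogether, possibly because cells are still dividing, and the losses can take weeks to show. You could reach your booking with too few seeds for any comparison.

In castor, injection at 20–30 days after pollination aborts nearly everything within 20 days. The recommended age is about 40 days, at maximum oil synthesis, where dilute bacteria and a second hole for pressure still leave losses of 50–60%.

Sunflower matures faster and may respond differently, so hold the booking. Pilot your age alongside two later ones within oil filling, each for three weeks. Take the earliest with adequate yield, and divide 12 by the fraction of injected seeds that both survive and express. That gives the number to inject per construct.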